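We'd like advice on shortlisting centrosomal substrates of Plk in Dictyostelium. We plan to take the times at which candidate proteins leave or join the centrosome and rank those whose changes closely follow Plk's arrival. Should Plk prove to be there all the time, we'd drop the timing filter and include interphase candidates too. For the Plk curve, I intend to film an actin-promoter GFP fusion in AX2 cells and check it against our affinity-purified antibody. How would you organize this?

Get the Plk curve from an endogenous-promoter knock-in, because your whole ranking depends on it. In Dictyostelium, overexpressed Plk and Nek2 fusions are centrosomal throughout the cycle, whereas knock-ins are detectable there only around mitosis. Your plan would lead you to discard the timing filter on unsafe grounds. Excess protein may explain the difference, though tag and Plk kinase activity also differ between the fusions. Agreement with your antibody would not rescue the curve, as one single-band antibody against Nek2 also gives permanent staining that its knock-in lacks.

First, flank codon-optimized mNeonGreen and a blasticidin cassette with the final 500–700 coding bp of the Plk gene, omitting the stop codon, and 500–700 downstream bp. Do not add a promoter. Linearize the construct and transform cells expressing mScarlet-α-tubulin. Select with 4 µg/mL Blasticidin S and confirm the insertion by genomic PCR. If it is dim, use two differently encoded Neon copies with a GSSGSS linker under the same promoter.

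Next, settle log-phase cells for at least 30 minutes and hold them in LoFlo (pH 6.5, with PenStrep), dark and at 21 °C, for at least 17 hours. Refresh with LoFlo containing 2 mg/mL ascorbic acid. Begin with spinning-disk stacks of about ten slices at 0.3 µm spacing every 15 seconds. Put Plk and all candidates on one clock, with microtubule breakdown as zero. Growth and development should be normal, though early mitosis runs slightly long in some lines.

Before excluding interphase candidates outright, resolve any interphase staining from your antibody by staining null or well-depleted cells beside the parent. Unchanged staining points to cross-reaction. Staining that disappears points to a real pool, too faint to film or displaced by the tag, and those candidates should then stay in reserve.

Build the first shortlist from candidates whose changes coincide with or shortly follow the rise of the Plk knock-in signal.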